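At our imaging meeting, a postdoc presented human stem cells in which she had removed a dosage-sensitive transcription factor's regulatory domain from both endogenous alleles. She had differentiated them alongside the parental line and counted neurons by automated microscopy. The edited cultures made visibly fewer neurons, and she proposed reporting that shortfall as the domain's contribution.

The shortfall could be an underestimate, however convincing it looks. Removing a regulatory domain can double or triple the protein, and that excess can partly offset its weakness. She should make deletion-over-null and fully null lines alongside her homozygotes. After staining a retained epitope in stage-matched cells, she should calculate (mutant − null)/(parental − null) from nuclear intensities. Her main comparison with parental cells should use the deletion genotype closest to one. Support comes from just one mouse factor, so she should check abundance for every edit.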